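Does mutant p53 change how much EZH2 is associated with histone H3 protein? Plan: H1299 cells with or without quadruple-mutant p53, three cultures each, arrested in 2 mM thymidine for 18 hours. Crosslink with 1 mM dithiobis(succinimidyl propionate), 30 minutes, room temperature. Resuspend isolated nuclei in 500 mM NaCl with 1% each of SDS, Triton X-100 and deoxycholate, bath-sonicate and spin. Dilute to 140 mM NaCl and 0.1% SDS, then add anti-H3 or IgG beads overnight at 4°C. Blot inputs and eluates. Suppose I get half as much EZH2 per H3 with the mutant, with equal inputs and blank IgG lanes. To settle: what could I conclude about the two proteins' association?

Could leftover DNA bridge H3 and EZH2? They would have to stay bound to it through extraction or rebind afterward. DSP links protein amines and barely reacts with DNA, while 500 mM NaCl with SDS and deoxycholate should strip noncovalently bound EZH2. Rebinding in dilute extract still containing 0.1% SDS should be slight, so bridging is unlikely to explain a twofold difference. Equal inputs rule out lower EZH2 abundance, blank IgG lanes argue against bead sticking, and both groups share the arrest.

If the three cultures agree, I can conclude that mutant p53 roughly halves the EZH2 associated with H3 in these arrested cells, whether directly or within a crosslinked protein complex.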